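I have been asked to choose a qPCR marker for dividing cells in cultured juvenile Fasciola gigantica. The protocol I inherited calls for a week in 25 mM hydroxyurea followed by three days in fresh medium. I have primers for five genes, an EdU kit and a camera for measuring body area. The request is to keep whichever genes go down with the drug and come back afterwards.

I cannot demand that genes come back unless the dividing cells do. In F. hepatica, this regimen can leave EdU-positive nuclei scarce after washout even as growth resumes, so a good marker should stay low. That evidence is thin and may not transfer to my species. I will give treated and age-matched untreated worms a final 24-hour EdU pulse at both time points, and measure nanos too. If both remain depressed, I will keep genes that remain depressed with them. I will require rebound only where labelling demonstrably returns, whatever the photographs suggest.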